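Dear colleague,

A step that helps in moderation can cost you the product when intensified. In extracting dried blood spots, overnight treatment with hot guanidine improves recovery of human DNA but can make scarce malaria parasite DNA undetectable. Nobody knows why. The general warning is that a reassuring indicator can rise while the thing you want disappears.

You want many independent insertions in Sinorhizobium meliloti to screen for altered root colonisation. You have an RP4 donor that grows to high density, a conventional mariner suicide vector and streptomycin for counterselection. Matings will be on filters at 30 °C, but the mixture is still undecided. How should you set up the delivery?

Piling on donors would be your overnight extraction, and the edited fraction of survivors your reassuring indicator. It could look excellent while the library shrinks.

Here we do know a mechanism. Conventional vectors lack RP4's entry-exclusion gene, trbK, so excess donors can kill Escherichia coli recipients by repeated mating. Expressing trbK from the delivered DNA protects them. For your organism, both effects need testing.

Place trbK inside the transposon with a promoter and ribosome-binding site active in Sinorhizobium. Try both vectors at 1:1 and 10:1, in triplicate, with equal recipient inputs and mating times. Count survivors against a donor-free control, and adopt whichever combination gives the most edited cells per filter.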